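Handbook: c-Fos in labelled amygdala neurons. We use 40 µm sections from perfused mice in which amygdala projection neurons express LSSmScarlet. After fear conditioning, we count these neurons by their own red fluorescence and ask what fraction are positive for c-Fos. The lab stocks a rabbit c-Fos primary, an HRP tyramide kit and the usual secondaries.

1. Leave out the kit's hydrogen peroxide block. Even 0.3% for 15 minutes at room temperature can completely quench LSSmScarlet, leaving no neurons to count.
2. Detect c-Fos with a far-red fluorophore-conjugated secondary, because it needs no peroxide.
3. If amplification is essential, pilot tyramide without the block and develop briefly. Its buffer also contains peroxide, and no safe dose is established.
4. Image the same neurons before and after staining at identical settings, beside a buffer-only section. Confirm that dim cells remain, since partial quenching biases counts towards strong expressers.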